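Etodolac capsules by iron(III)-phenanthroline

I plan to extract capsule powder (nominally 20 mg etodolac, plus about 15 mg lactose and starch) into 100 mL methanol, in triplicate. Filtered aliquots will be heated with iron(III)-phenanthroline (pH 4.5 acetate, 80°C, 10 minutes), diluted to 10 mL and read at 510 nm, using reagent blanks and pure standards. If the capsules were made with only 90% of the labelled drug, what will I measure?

Etodolac reduces iron(III) to iron(II), which forms the orange-red tris-phenanthroline complex absorbing at 510 nm. With heating time and pH fixed, the blank-corrected absorbance is proportional to the amount of drug within the calibration range.

Any other reductant could add colour, and lactose is a reducing sugar. To hide a 10% shortfall, however, it would have to give as much colour as 2 mg of etodolac. Sugars reduce metal ions readily in hot alkali, where they form enediols, but react very slowly at pH 4.5. There is also at most 15 mg of lactose, which dissolves poorly in methanol, while the starch is removed by filtration. Neither should appreciably add to or suppress the colour in ten minutes.

You will therefore measure about 90% of the label claim, or 18 mg per nominal 20 mg. The extract will contain about 180 µg/mL, and its aliquots will give about 0.90 times the absorbance of an identically treated 200 µg/mL standard, with ordinary scatter among the triplicates.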